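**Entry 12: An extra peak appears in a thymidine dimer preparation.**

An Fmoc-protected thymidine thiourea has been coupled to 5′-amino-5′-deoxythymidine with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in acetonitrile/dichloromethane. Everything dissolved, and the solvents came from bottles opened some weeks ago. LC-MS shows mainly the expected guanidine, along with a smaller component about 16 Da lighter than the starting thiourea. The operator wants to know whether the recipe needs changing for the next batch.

**Diagnosis.** The base is a concern when the intended nucleophile is a secondary amine, such as a morpholino NH. TMP then competes for the carbodiimide and should give way to excess N-ethylmorpholine. However, 5′-amino-5′-deoxythymidine is a primary amine, the kind of partner for which TMP works well.

The mass supports the ordinary explanation, which is moisture. Water adds to the carbodiimide to give a urea at thiourea − 15.98 Da. A TMP adduct would instead lie at thiourea + 107.16 Da.

**Action.** Keep the recipe, including TMP.

1. Dry the glassware and both nucleosides, and use fresh anhydrous solvents.
2. Repeat the coupling with the customary amounts of iodine and base.
3. Follow it until the thiourea is gone.
4. Confirm the neutral product mass, which is thiourea + amine − 33.99 Da, and check that the urea peak has shrunk.
5. Work up and purify as usual.

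If the urea persists, look for water in the remaining reagents. Nothing here calls for a different base.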